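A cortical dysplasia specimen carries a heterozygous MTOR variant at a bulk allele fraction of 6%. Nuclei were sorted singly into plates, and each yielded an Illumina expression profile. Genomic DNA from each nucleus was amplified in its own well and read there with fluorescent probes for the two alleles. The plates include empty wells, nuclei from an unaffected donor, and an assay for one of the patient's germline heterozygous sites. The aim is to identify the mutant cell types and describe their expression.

The right analysis follows from how a genotype becomes attached to a nucleus. When nanopore amplicons come from pooled, barcoded cDNA, that link is a sequence tag, which chimeras or reading errors may corrupt. Barcode matching can then overcall mutants. Carrier types must be established from molecules whose UMIs also appear in Illumina reads of the gene, with looser calls reserved for expression within those types.

Here the genotype comes from DNA amplified and read in a separate well. The link is a plate position, and there is no pooled molecule whose identity needs corroborating. Ordinary per-well calling is appropriate, and its steps follow from the assay.

1. Contamination and probe background can produce signal without a mutant template. Set thresholds from the empty wells and donor nuclei.

2. A carrier starts with one copy of each allele. Call a well mutant if the variant signal passes, reference-only if just the reference passes, and missing if neither does.

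3. Either copy can fail to amplify. Among successful germline assays, let h be the fraction showing only one allele. A particular allele is then lost with probability about d = h/2, assuming the two sites behave alike.

4. Heterozygous diploid carriers make up twice the allele fraction. The expected called fraction is therefore 2 × 0.06 × (1 − d), or somewhat below 12%. Compare the observed fraction with this, allowing for sampling and sorting.

5. Join genotypes to expression profiles by well, and report each type's mutant fraction with a binomial interval. A few negative nuclei cannot exclude rare carriers. Labs disagree about microglia, so keep any mutant ones that pass the controls, since these calls already rest on single-nucleus DNA.

6. Use the same calls to compare expression within each type, remembering that dropout leaves some carriers in the reference-only group and weakens the contrast.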